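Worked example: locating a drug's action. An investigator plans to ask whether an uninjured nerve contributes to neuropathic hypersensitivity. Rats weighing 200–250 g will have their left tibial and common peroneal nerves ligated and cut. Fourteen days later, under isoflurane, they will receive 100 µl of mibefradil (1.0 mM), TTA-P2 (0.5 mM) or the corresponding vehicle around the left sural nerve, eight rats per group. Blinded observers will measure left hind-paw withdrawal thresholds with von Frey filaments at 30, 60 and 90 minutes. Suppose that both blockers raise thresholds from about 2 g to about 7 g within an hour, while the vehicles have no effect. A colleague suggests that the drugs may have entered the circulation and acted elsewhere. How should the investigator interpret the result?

I would start with how much drug is available to circulate. The mibefradil injection contains 100 nmol, roughly 50 µg, and the TTA-P2 injection contains 50 nmol, roughly 20 µg. In these rats, that is about 0.2 and 0.1 mg/kg. Systemic analgesic doses of such blockers are generally several milligrams per kilogram, so even complete absorption leaves a gap of roughly tenfold or more. Both drugs would have to be unexpectedly potent elsewhere to move thresholds from 2 g to 7 g. Mibefradil also enters the brain poorly, which further weakens a shared central explanation.

Next I ask what perineural injection assumes. It comes from local anaesthetic practice, where a concentrated depot reaches axons in an accessible nerve and is greatly diluted on leaving. The rat sural nerve is thin, intact and supplies the lateral paw that is tested in this model, so it suits the method. The complication is that injured stumps lie in the same limb, and 100 µl can track along tissue planes. That could matter with an injection near the trifurcation, but much less with a distal one. To explain the result, enough drug would have to reach the stumps and reverse most of the sensitivity to stimuli carried by the sural nerve. I find action on the nerve bathed directly more likely, and a dye injection would check the spread.

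I also notice that these local concentrations could affect other channels, especially with mibefradil. Agreement with the chemically distinct, more selective TTA-P2 supports T-type involvement, and any remaining doubt concerns the molecular target more than the location.

I would interpret the result as a local action, supporting a contribution of the uninjured sural nerve to the hypersensitivity, probably through T-type channels. Giving the same dose around the opposite sural nerve would answer the colleague directly, and I would expect it to leave left-paw thresholds near 2 g.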